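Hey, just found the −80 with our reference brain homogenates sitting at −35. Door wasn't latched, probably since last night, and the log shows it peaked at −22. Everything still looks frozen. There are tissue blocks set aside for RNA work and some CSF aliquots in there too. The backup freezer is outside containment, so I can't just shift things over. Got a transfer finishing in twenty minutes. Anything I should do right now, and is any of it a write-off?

Probably none of it is a write-off, since at a peak of −22 nothing should have thawed. Right now, clear any frost from the seal and latch in your usual containment PPE, shut the door properly and put a "do not open" note on it. Leave everything inside, note the time and temperature, and go and finish your transfer.

Check the display in an hour. It should be falling steadily, though reaching −80 may take much of the day. If it hasn't dropped within two hours, or starts climbing, check the gasket and condenser filter, then call the engineer and your biosafety officer. Your fallback is dry ice in insulated, vented boxes in a well-ventilated spot inside containment, with the RNA tissue and CSF going in first. Find out now who has some, so you aren't hunting at closing time.

The reference homogenates should be fine, as protease-resistant PrP and seeding activity tolerate much worse. The CSF should also be fine for RT-QuIC, 14-3-3, tau and neurofilament light, though I'd flag the excursion for any study of more labile analytes.

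The RNA blocks are the most sensitive, but one night warmer while still frozen is unlikely to matter much. Before the next big experiment, extract from one or two that sat nearest the door and compare RIN or DV200 with earlier values from the same cases, since autopsy brain often starts out mediocre. If they have slipped, short-amplicon qPCR or ribosomal depletion libraries will usually still work.

Later today, save the log, record which boxes were affected and tell whoever manages the collection. Running one reference homogenate on your next routine blot will give you evidence for the quality record. Before you go home, confirm the temperature is near −80 and find out why no alarm reached anyone overnight.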